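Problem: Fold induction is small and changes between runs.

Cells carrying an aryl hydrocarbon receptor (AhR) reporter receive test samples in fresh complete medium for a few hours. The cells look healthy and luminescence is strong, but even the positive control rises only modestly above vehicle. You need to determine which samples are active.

Suspect the medium. Dark-stored DMEM can still elevate AhR signal a few hundredfold over PBS, and FBS suppresses this erratically. Rinse the cells and dose for four hours in warm calcium- and magnesium-free PBS or pure adult human serum, dividing responses by solvent-matched vehicle in the same fluid. Your background may differ, so compare vehicle in all three fluids across days, with and without the antagonist CH-223191 at 10 µM. Look for a low, stable baseline that barely drops. Run important samples in both PBS and serum, since their ranking can reverse.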